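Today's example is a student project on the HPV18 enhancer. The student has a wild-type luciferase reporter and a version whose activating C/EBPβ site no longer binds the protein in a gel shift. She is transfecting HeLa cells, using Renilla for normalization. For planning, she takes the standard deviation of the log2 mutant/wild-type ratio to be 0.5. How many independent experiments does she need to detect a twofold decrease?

Ordinarily we pick an effect size and calculate replication, and the weakness is that this assumes the cells can activate through the site. Remember when that fails. In C33A, these mutants tend to resemble wild type, perhaps because the SWI/SNF ATPases BRM and BRG1 are scarce or absent. Even a response to overexpressed C/EBPβ would not show that the site works there.

Now look at her cells. She has HeLa, which supports this activation, and where such mutations lower activity roughly fourfold. The concern does not apply, and twofold is a reasonable, conservative target.

So we calculate as usual. For 80% power at a two-sided 5% level, n is approximately 8(s/d)² + 2. Her standard deviation s is 0.5, and a twofold change makes the log2 effect d equal to 1. That gives four independent experiments.

She should run those four and report the ratio with its confidence interval. Laboratories do not all see the same effects, so she should check her routine positive control, a known activating-site mutant, as she goes.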